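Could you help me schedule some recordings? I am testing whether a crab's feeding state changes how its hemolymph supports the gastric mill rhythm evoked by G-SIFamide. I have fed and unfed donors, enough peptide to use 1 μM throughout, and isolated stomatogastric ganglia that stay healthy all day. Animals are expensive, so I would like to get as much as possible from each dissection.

Most people would first try both hemolymphs on every ganglion, washing between them. However, the first peptide exposure in hemolymph largely disables gastric mill activation for hours. The peptide still speeds the pyloric rhythm, making recovery look convincing.

Instead, draw lots to give each ganglion fed or unfed hemolymph, and apply the mixture once for 15 minutes. Recognize the rhythm by inferior cardiac bursts lasting a second or longer, accompanied by pyloric pauses and coordinated gastric activity, without demanding strict alternation. Compare the groups using one rhythmic fraction per ganglion.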